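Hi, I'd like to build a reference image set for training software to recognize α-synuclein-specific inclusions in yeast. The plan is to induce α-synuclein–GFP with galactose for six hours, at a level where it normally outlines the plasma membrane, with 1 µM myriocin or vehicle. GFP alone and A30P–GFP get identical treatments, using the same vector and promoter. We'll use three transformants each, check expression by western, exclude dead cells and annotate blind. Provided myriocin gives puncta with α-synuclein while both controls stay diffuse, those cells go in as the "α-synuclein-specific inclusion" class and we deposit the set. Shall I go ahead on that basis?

At this expression level, wild-type α-synuclein sits on the plasma membrane, whereas GFP is cytosolic and A30P, which binds membranes poorly, is largely cytosolic in yeast too. Myriocin blocks sphingolipid synthesis, altering that membrane's organization and traffic.

So I picture the hoped-for images, with puncta in the wild type and two diffuse controls. They could be α-synuclein inclusions. But if myriocin produces membrane patches, invaginations or accumulated vesicles, a protein that simply coats those surfaces would also look punctate. Both controls would stay diffuse because neither was on the membrane to begin with. The comparison therefore cannot separate something particular to α-synuclein from something that happens to membrane-bound proteins generally.

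Other explanations are better covered. The western addresses gross expression differences, excluding dead cells removes their bright artifacts, three transformants guard against an odd clone, and blinding limits wishful annotation. None of those touches membrane remodeling, which would be reproducible in living cells and convincing to a blinded observer.

If no puncta appeared, I might suspect insufficient lipid depletion or weaker induction under the drug, and the western would help with the latter. Nothing would be deposited in that case, so little harm follows. The apparent success is the costly outcome, because software could learn to call disturbed membranes α-synuclein inclusions, and everyone using the set would inherit the label. That is a risk, and I cannot tell from these strains how large it is.

I would hold the deposit and add one control, an unrelated peripheral plasma membrane protein that also binds anionic lipids, such as GFP–Lact-C2, with the same vector, promoter and treatments at comparable membrane fluorescence. If it stays smooth while α-synuclein forms puncta, deposit the class as specific relative to that control and include its images as negatives. If it forms similar puncta, the specificity label is unsupported, and the cells should go in as myriocin-induced puncta of membrane-binding proteins.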